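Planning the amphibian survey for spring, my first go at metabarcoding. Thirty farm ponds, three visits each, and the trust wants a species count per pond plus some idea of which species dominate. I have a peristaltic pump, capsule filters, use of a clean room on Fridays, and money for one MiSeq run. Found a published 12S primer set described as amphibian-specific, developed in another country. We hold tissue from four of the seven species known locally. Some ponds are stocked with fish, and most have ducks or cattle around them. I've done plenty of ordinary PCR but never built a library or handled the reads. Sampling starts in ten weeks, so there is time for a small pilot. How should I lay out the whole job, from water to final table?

Pilot first. Check the primers against references for all seven species, plus fish, ducks and cattle, and fill reference gaps by sequencing. Test your four tissues, a mixture and two ponds, Sanger sequencing single-species products. Change primers if species are missed or indistinguishable.

Each visit, pool 20 shoreline subsamples, filter up to a litre and preserve the capsule. Use fresh tubing, disinfect boots and include daily blanks.

Extract and set up PCRs on Fridays, keeping tissue and products elsewhere. Check inhibition, run eight tailed-primer replicates, pool, and have a facility dual-index and sequence them with blanks and your mixture, targeting 50,000 reads each.

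Process with cutadapt and DADA2, filter against blanks and tabulate species by pond. Report dominance cautiously as visits detected, because reads poorly reflect animal numbers.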